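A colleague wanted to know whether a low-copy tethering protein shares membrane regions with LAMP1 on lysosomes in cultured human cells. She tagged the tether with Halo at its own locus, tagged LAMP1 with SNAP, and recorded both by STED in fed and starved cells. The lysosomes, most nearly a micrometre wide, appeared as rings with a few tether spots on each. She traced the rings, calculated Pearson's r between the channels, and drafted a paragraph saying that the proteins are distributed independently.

The images place the tether on lysosomes, but they cannot support independence. Self-labelling tags mark only some molecules, and STED collects fewer molecules and photons per resolved spot. The profile of a scarce protein therefore largely records which copies happened to be detected.

With independent noise, observed r ≈ true r × √(q1 × q2), where each q is the fraction of that channel's profile variance that is real. Illustrative fractions of 0.9 and 0.1 would shrink a correlation to less than a third of its true value. If starvation changes the tether's abundance, r can change without any rearrangement.

The most important repair is to reassign the tags and imaging modes.

1. Put Halo, which generally labels more densely than SNAP, on LAMP1. Image it by STED with a permeable dye such as silicon rhodamine.
2. Fuse GFP to the tether's cytosolic end and record it confocally, before or interleaved with STED. Check channel registration.
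3. Pilot the condition with the lowest expression. Keep the existing Halo-tether line to confirm location. Return to dual STED for correlation only if both profiles are adequately labelled and reproducible, remembering that repeat frames reveal photon noise but not incomplete labelling.
4. Trace each lysosome in the STED channel, sample both intensities along that contour, and calculate r. Report its distribution alongside tether intensity, and compare it with values from circularly shifted profiles.
5. Compare mean tether intensity on exposed membrane and at lysosome contacts. One coefficient hides redistribution, and unresolved adjacent membranes can inflate it.
6. Match culture time and lysosome size between conditions.

This measures co-distribution only at confocal resolution, roughly 250 nm. Near-zero values from dim lysosomes, or ones smaller than that, still do not establish independence. The preference for confocal GFP rests on observed signal quality in yeast rather than a measured bias, so she should check in her pilot that it gives usable profiles in these cells.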